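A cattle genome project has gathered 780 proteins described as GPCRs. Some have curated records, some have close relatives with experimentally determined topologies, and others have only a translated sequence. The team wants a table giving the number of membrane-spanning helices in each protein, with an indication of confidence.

Members of a family descend from one ancestor, so a predictor's mistakes on them are correlated. If subfamily k makes up fraction f(k) of the set and is predicted with accuracy a(k), overall accuracy is Σ f(k)a(k). A general benchmark removes redundancy and therefore uses quite different fractions. A weakness that barely registers there can cost tens of percentage points here, regardless of profiles or how familiar the fold is. The procedure follows from this.

First, descriptions admit nonmembers, so use curated records to estimate the share that should have seven helices.

Second, targeting sequences can be mistaken for helices. Remove transit and signal peptides, and require a non-cytosolic N-terminus after signal peptide removal.

Third, and most importantly, a(k) must be measured. Run several algorithmically different predictors through your actual pipeline on well-characterized members of every large subfamily.

Fourth, common descent also preserves topology. Transfer experimental labels from homologs with over 40% identity and over 80% of the query's length, provided the alignment covers all helices.

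Fifth, better sources deserve more influence. At each residue, calculate:

support(label) = summed weight of sources giving that label / total weight.

A predictor's weight is its per-protein accuracy, from 0 to 1, and experimental evidence gets about 20. Independent residue votes need not form a possible protein, so use the supports as constraints in a topology hidden Markov model and count helices along its best path.

Sixth, define reliability as the mean posterior probability of that path's labels. Start with a cutoff near 0.85 and recalibrate on known members.

Finally, inspect unusual counts, divided votes and low reliabilities before interpreting them.

For a simple summary, curated counts serve about equally well, though many are predicted. Support for this approach comes from GPCR counts with older tools, was not blind, and is mixed across labs. Even tool rankings can reverse, so verify the consensus on known receptors whose evidence you withheld.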